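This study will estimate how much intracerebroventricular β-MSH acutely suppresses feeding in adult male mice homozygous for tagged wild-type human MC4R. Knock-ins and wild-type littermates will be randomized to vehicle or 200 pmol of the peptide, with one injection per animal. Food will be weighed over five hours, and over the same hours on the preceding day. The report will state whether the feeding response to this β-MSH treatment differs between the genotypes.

**Rationale.** A single large dose can mislead when it is used to declare a humanized line normally sensitive. These knock-ins respond normally to a high dose of α-MSH, the agonist mice make, while failing to respond to a low one that works in littermates. The present question concerns only the acute effect of 200 pmol of β-MSH, to which such males respond like their littermates. The planned groups measure that effect directly, so the design stands.

**Outcome.** Each animal contributes its five-hour intake after injection divided by its own intake on the preceding day.

**Model.** We will fit a two-way analysis of variance with genotype, treatment and their interaction. The peptide effect in each genotype is the mean ratio after β-MSH minus the mean ratio after vehicle. The interaction estimates the difference between those effects, which separate significance tests would not establish.

**Reporting.** We will present both effects and their difference with 95% confidence intervals, and describe them as the acute feeding response of adult males to 200 pmol of β-MSH.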